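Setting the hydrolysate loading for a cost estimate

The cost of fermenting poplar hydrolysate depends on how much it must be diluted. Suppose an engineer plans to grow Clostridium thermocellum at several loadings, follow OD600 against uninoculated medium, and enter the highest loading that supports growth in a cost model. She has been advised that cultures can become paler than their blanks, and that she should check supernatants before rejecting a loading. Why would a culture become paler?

The cause is unsettled. The cells may degrade colored compounds in the hydrolysate. Alternatively, culture and blank may come to differ in pH or redox state, changing the color of the hydrolysate or of resazurin. The engineer's procedure is the same under either explanation.

Both wild-type and hydrolysate-tolerant C. thermocellum can lighten MTC with 17.5% v/v dilute-acid poplar hydrolysate enough to read below the blank. Knowledge of this comes from negative readings and remarks on fading, and not from measuring the color. At other loadings, she should assume neither that the medium fades nor that the blank matches.

Fading matters because optical density in a dilute culture is roughly cell scattering plus dissolved absorbance. A loss in the second can cancel a gain in the first. A flat curve can thus reflect either real inhibition or hidden growth, and confusing them would charge the process for dilution it does not need.

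Loadings that give a strong rise need only the ordinary blank. Where a curve is flat, centrifuge samples of culture and blank away from air, and promptly compare the supernatants at 600 nm against water. Matching supernatants mean that the flat reading stands. A clearly negative curve shows a mismatch by itself.

For a negative curve or a paler culture supernatant, the first thing to try is the following correction, which rests on ordinary photometry but has not been tested in this system.

1. Sample at inoculation and at every later time point, excluding air.
2. Read each whole sample at 600 nm against water.
3. Centrifuge until clear, and promptly read the supernatant against water at the same path length.
4. Subtract the second reading from the first, and plot the difference against time.
5. Do the same with uninoculated medium at that loading.
6. Confirm apparent or borderline growth with cell counts or pellet protein, since the subtraction counts any pelleted precipitate as cells.

The engineer should enter in her model the highest loading that gives either a strong ordinary rise or a confirmed rise after correction.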